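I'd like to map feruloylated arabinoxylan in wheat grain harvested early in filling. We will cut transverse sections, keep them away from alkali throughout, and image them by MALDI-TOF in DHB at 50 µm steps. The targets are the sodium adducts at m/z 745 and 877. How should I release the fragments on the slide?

Most people would worry about losing the ferulate esters, but your alkali-free handling should preserve them. I'd look harder at recognising a scarce compound solely by its position on one axis. Anything else at that position gets counted under the name you expected. Hearing researchers meet this when a brain response at 40 Hz measures larger, possibly because a harmonic of another response has exactly that frequency.

Your extra contributor is acetylated arabinoxylan, which is abundant in young wheat. Xylanase releases acetylated fragments at 743 and 875, whose M+2 isotopes fall about 0.01 Da from your targets, too close for an ordinary TOF. They can swamp the weak feruloylated peaks, so you would overstate ferulate and largely map acetylation.

Digest with GH11 xylanase plus an acetylxylan esterase, having checked that the esterase spares a feruloylated standard. Spray about 5 U/mL xylanase at 0.3 µL/mm², and incubate for three hours at 40 °C in saturated humidity. Raise the esterase dose until the 42 Da acetyl ladders disappear, and accept the map when 743 and 875 are gone while 745 and 877 persist.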